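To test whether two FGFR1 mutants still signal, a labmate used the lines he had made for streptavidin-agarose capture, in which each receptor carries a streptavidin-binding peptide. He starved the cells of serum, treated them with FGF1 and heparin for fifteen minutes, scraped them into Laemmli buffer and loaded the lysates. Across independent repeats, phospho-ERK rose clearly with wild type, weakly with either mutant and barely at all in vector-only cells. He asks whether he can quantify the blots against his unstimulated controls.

Go ahead with the quantification, and keep FGF1 as the stimulus. This ligand can cause trouble when it is incubated with streptavidin-agarose, because it can stick to the resin and be counted as receptor-bound after elution. That kind of assay is best started with FGF2 and a ligand-plus-empty-beads control. Here the cells went straight into sample buffer. No resin touched the samples, so it cannot have contributed to the signal, whatever tag the receptors carry.

He should use exposures within the linear range and divide phospho-ERK by total ERK in each lane. He can then compare each stimulated sample with its own unstimulated control and express the mutant responses relative to wild type from the same repeat. The vector-only cells show how much response comes from endogenous receptors, and a total FGFR1 blot will show whether expression is comparable.

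If it is, he can report that both mutants support weaker ERK activation by FGF1 under these conditions. Whether this reflects ligand binding, delivery to the surface or kinase activity is a separate question.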